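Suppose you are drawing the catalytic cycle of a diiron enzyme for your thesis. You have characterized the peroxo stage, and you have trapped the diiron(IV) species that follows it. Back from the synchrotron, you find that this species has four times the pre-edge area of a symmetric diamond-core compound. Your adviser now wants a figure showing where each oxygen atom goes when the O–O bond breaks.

Most people would draw a terminal oxo, but uneven bridges also mix 4p into 3d. Calculations suggest they can quadruple a closed core's area, though the evidence is thin, so model your own site. Before drawing arrows, get the Fe–Fe distance from EXAFS. About 2.8–3.0 Å suggests closed, and 3.2 Å upward suggests open. Then examine the Mössbauer spectrum. One narrow doublet argues against lopsided bridges, while two settle nothing. Draw the open core if a long distance and similar irons accompany your intense peak. No calculated area replaces those checks.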